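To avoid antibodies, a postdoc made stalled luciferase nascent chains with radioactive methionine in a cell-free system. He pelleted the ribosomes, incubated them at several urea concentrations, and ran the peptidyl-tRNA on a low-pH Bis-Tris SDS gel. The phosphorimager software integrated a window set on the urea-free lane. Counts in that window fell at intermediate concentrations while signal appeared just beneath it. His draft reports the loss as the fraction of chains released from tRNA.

Counts leaving that window do not demonstrate release. Peptidyl-tRNA itself can travel further through this kind of gel after exposure to intermediate urea, even though SDS is present. The change occurs during electrophoresis, so a phosphorimager is as vulnerable to it as a western blot. The signal underneath may well be intact peptidyl-tRNA.

I would ask him to divide each incubated sample and digest one portion with RNase A, then load the pairs together. The digests mark where free chain really runs. If they line up across the series, and the displaced undigested band lies above them, the displacement depends on attached tRNA and should not be called release, cleavage or unfolding. Uneven digests would instead require checks for incomplete digestion, proteolysis or a distorted gel.

He should then redraw the windows for each lane and calculate release as free chain/(free chain + peptidyl-tRNA) in the undigested samples.

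This mobility effect has been characterised in a single protein system and its mechanism remains unsettled, so his paired lanes must establish its extent for luciferase.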